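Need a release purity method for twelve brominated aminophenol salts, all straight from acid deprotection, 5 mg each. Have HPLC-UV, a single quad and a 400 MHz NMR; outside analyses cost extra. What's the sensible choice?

Use quantitative proton NMR with an internal standard for the release value, backed by HPLC-UV with the single quad for identity and related impurities. Material straight from acid deprotection can carry water, solvent, excess acid and inorganic salts, so it can look 99% pure by UV and be far lower by weight. NMR measures how much compound is really there, without needing twelve reference standards.

1. Dry the salts to constant weight under vacuum at room temperature, protected from light.
2. Weigh about 2 to 3 mg of each on a microbalance, since a five-place balance can add errors of a percent or more here. Add 0.6 mL of a fresh, accurately prepared stock of certified dimethyl sulfone in DMSO-d6, roughly equimolar with the sample. Maleic acid is an alternative if signals overlap near 3 ppm.
3. Acquire promptly with a 90° pulse, a delay of at least five times the longest T1 (30 to 60 seconds is usual) and 32 to 64 scans. Integrate well-resolved CH signals, avoiding the broad OH and NH peaks.
4. Run about 0.2 mg/mL in fresh, acidified diluent on C18, with 5 to 95% acetonitrile and 0.1% formic acid over 15 minutes. Record 220 and 280 nm against a blank, and confirm the mass and bromine isotope pattern. Start at lower organic content on an aqueous-compatible column if anything elutes near the void.
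5. Report HPLC area percent and weight percent as free base separately. Set limits beforehand, typically at least 95% by HPLC for screening, and use the NMR content to correct dosing.

Try the whole procedure on your most plentiful salt first. If you can't spare the solid or weigh it accurately, dissolve each batch in DMSO-d6, measure its concentration by NMR and release it as a stock for prompt use.

If you used HCl, very electron-rich rings can lose bromine or exchange it for chlorine. Look for ions 78 below the ⁷⁹Br ion (no halogen pattern) and 44 below (a 3:1 pair), including under the main peak, since the aryl chloride can coelute and pass for product by NMR.

If you used TFA, fluorine NMR with a fluorinated standard will quantify the counterion. Pay for halide analysis only if exact salt stoichiometry is required, and skip combustion analysis, which would consume much of each sample.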